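A measurement fed by two properties cannot rank samples on one of them unless the other is held roughly constant. Otherwise, samples well supplied with the second climb the ranking undeservedly.

Consider the halo that a bacterial colony makes on oil-sprayed agar. Its width is taken as surfactant activity, but also depends on the surfactant's mobility. A staphylococcus with a highly active colony extract can thus be outranked, probably because its poorly soluble peptides remain close to home.

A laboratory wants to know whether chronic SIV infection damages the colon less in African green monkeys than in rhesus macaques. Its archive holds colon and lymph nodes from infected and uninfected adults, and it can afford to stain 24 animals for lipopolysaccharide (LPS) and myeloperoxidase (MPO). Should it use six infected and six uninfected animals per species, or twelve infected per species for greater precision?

The second design assumes that everything else feeding the signal is equal between groups. Stained area corresponds to halo width, leakage to activity, and local retention and resident cells to mobility. A species that stores more LPS will appear more injured, and its resistance to damage could be missed.

Green monkeys may be such a species, though storage is an untested explanation. When healthy, they show more colonic LPS and MPO than healthy rhesus and overlap some chronically infected ones, yet have unbroken epithelium and scarcely any LPS in peripheral nodes. Raw staining therefore cannot order the two barriers.

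Choose the first design. Average 9–12 fields per animal, and judge each infected group against uninfected members of its own species. Diagnose barrier failure where a rise is accompanied by gaps in epithelial claudin-3 and microbial products in axillary nodes.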